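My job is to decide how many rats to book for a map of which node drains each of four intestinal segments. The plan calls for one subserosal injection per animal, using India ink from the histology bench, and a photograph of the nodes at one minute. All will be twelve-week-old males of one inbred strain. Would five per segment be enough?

Variation with age, sex or strain would be the usual concern, but these are all held constant.

My count does assume that the marker can make the journey being mapped. If it can't, every replicate repeats the same false negative, and more animals only make it more convincing. Here, ink that stayed under the serosa would give me twenty photographs of pale nodes and no map.

That is how India ink behaves in the mouse intestine, as does graphite, while Chinese calligraphy ink stays local and blackens the node in seconds. Particle size or binder might be responsible, but that is untested, so for rats I have only a suspicion. Evans or Chicago blue at 2% is a doubtful fallback, since both spread too widely in mice to separate segments.

I'll book a small pilot before fixing the number. I'll compare our ink with AMI calligraphy ink, as supplied, in the ileum of separate rats, starting from the mouse dose of 10 µl. To pass, an ink must leave a compact pocket and darken a lymphatic and node within a minute. I'll size the main series from the variation seen with an ink that passes.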